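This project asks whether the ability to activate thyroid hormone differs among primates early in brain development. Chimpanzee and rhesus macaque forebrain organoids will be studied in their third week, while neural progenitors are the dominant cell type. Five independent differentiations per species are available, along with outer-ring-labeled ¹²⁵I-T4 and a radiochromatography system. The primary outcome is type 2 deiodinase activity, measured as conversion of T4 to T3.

We will determine enzyme capacity in tissue sonicates. Progenitor-rich human organoids can contain active enzyme yet release no measurable T3, perhaps because they retain it. Whether these species behave likewise is uncertain, so paired medium samples will serve only as a check.

Pilot reactions will contain tracer, 1–2 nM T4, and 20 mM dithiothreitol, plus 10 nM nonradioactive T3 to limit product breakdown by type 3 deiodinase. Following 1–3 hours at 37°C, complete reactions will be methanol-extracted and chromatographed. Species will be compared on background-corrected, protein-normalized rates within the linear range.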